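Seeing bloodstream trypanosomes grow normally, you might declare their mitochondrial ATPase intact. These parasites can actually lose most of that enzyme and keep multiplying. A drug blocking its ATP supply exposes the loss, possibly because the few remaining copies cannot cope with rationing.

A mouse can likewise pass memory tests although many neurons in the relevant brain region have lost a receptor. The other neurons may suffice, and their staining probably conceals the gaps, which show up in recordings from single cells. In each case, a good final performance says little about how much machinery remains.

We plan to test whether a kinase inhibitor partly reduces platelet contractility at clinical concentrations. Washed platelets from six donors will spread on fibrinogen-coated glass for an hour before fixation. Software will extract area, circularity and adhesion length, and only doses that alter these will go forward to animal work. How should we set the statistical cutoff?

Any cutoff would be applied to a finished product, several steps removed from the activity of interest. When a fraction of that activity can finish the job, the rest can disappear unnoticed. Platelet shape corresponds to parasite growth or the memory score, and myosin to the depleted protein. Apparently little myosin activity is needed for normal shape: 1 µM blebbistatin roughly halves traction, whereas circularity holds until about 16 µM. Doses that substantially weaken platelets could therefore be discarded as inactive.

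The platelet solution requires neither a second drug nor a tally of failed cells. Mild inhibition loosens the packing inside actin bundles and adhesions, although adhesion length hardly changes. Use super-resolution STED imaging for actin intensity per bundle width and myosin IIA cluster intensity, and STORM for vinculin nanocluster area and density. In a pilot with 3 µM blebbistatin, area should rise and the other three should fall. Set the cutoff from paired donor variation in these measures, and confirm hits on force-sensing microposts.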